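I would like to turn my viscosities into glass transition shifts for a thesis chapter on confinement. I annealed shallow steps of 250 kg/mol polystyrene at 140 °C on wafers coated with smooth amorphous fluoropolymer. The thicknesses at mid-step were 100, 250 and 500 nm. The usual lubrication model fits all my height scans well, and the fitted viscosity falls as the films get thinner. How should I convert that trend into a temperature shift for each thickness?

Correct for wall slip first, since it could produce your whole trend. Although slow flow reduces slip, polystyrene heavier than about 100 kg/mol retains a slip length b of roughly 300–350 nm on this surface. That plateau scales as monomer size times entanglement length in monomers, and values of tens of nanometres belong to short chains. Multiply each viscosity by 1 + 3b/h₀, using your mid-step thickness for h₀. The factors are approximately 11, 5 and 3, thinnest first. Interpret only differences that survive this correction and also appear in matching films on bare silicon.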